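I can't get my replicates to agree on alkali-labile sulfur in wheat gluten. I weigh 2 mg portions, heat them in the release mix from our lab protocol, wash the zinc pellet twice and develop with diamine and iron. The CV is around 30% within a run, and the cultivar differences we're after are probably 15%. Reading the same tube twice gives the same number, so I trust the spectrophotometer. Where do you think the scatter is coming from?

My best bet is the 2 mg portions. Gluten is hard to weigh at that scale and forms lumps when wetted, so the alkali reaches a different fraction in each tube. Grind a larger sample finely, disperse 50 mg in 5 mL of 50 mM acetic acid, and pipette 100 µL portions while stirring (1 mg, since 2 mg may overload the assay). Adjust the release mix to keep its final concentrations, allowing for the acid.

Next comes pellet loss during washing. Spin for five minutes at 10,000 g or more, and leave the same small volume behind each time. Sulfide can also escape during development, so add the acidic diamine and iron in quick succession and cap each tube before mixing. Spin out any protein haze before reading.

To separate these in one run, compare six tubes each of weighed gluten, gluten suspension, sulfide standard taken through the zinc washes, and standard developed directly. If only the weighed gluten scatters, you have your fix. Scatter in the washed standards alone implicates washing, while scatter in both standard sets points to development. If both gluten sets scatter but the standards agree, check for uneven heating and leaking caps, then the release mix, since NaOH can give more variable yields than trisodium phosphate. To see whether that holds for gluten, compare your mix with just 0.2 M trisodium phosphate, 0.12 M SDS to keep protein dissolved and 40 mM zinc acetate, all added before heating.

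Aim for a CV near 5%, where four replicates should resolve a 15% difference. If you stall at 10%, use about eight, spreading cultivars across runs.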